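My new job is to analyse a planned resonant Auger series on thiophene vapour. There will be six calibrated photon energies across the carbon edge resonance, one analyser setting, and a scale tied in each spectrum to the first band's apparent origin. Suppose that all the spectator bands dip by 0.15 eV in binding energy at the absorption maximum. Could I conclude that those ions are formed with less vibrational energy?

Every position would be measured against a marker that is itself exposed to the changing conditions. If the marker slips, everything else seems to move together in the opposite direction.

Motion in core-excited thiophene might drain the true origin, leaving me to pick a level one quantum higher. That would lower all binding energies by roughly the supposed amount. I don't know that thiophene does this, but I couldn't yet claim colder ions.

I need to reference the series to whichever valence envelope varies least, however sharp the first looks off resonance. I'll compare each isolated participator band with a calibrated direct spectrum at matched resolution, at all six energies. Then I'll realign on the steadiest peak, using its own direct binding energy, or use off-resonance spectra at identical settings if none is steady. A dip caused by the reference should then disappear.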